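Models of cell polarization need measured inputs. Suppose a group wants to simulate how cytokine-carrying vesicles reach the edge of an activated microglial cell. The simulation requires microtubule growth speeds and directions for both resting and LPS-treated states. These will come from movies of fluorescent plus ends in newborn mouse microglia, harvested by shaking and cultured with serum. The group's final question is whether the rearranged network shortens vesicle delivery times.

Conventional labeling plans call for mRNA or a specialized capsid with a week's incubation, adding needless effort or supplying parameters from overaged cultures. Instead, deliver the reporter in ordinary single-stranded AAV-DJ under CBh, at 5 × 10^4 genomes per cell, and film after two days. Expression is typically low and even, with no detectable induction of inflammatory markers, giving the model clean tracks and a credible resting state. Reproducibility between laboratories is mixed, so verify comet quality and compare inflammatory genes against untreated cells before fitting anything.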